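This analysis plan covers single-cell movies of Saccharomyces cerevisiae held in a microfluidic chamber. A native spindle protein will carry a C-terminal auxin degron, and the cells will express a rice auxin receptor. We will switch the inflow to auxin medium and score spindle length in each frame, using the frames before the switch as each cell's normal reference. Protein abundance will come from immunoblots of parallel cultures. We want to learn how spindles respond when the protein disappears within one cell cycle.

Pre-switch frames may already be abnormal. With C-terminally tagged GFP, plain TIR1 removes about 30% without auxin, while Skp1-TIR1 preserves the level but depletes more slowly. That trade-off is not established for native proteins.

We will therefore run untagged, tagged receptor-free, plain TIR1 and Skp1-TIR1 strains, comparing abundance and spindles before and after giving all four auxin. The first pair reveals the tag's effect, and further untreated loss with a receptor is leak. We will use plain TIR1 unless its leak is intolerable, and then the fusion, provided it preserves the protein and clears it within one cycle.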